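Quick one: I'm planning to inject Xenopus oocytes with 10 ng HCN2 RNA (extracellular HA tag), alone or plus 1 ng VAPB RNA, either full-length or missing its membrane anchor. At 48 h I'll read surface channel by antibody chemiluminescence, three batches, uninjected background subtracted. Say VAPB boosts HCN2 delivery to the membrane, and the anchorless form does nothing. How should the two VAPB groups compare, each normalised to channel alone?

I'll follow the channel from RNA to light. The injected messages first share the oocyte's translation machinery, so I wonder whether VAPB RNA could displace HCN2 RNA. Adding 1 ng to 10 ng raises the load by only a tenth by mass. Even with translation saturated, I'd estimate a loss of roughly 10%, perhaps a little more because the shorter message supplies more molecules per nanogram. Both VAPB groups pay about the same cost, so it could shave a small boost but would not explain a difference between them.

Next the channel folds in the ER, where some is retained or degraded and the rest travels to the surface. Could 10 ng already fill that route, leaving no room for improvement? That would need a ceiling downstream of the step VAPB assists. The dose is ordinary for oocytes, surface expression is usually still building at two days, and I see no particular reason to expect such a ceiling. Full-length VAPB enters the ER membrane, where it can act, while the anchorless protein stays soluble and, on your supposition, neither helps nor interferes.

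Finally, antibody reaches the external HA tag on intact oocytes, leaving internal channel uncounted. Damaged cells could expose that internal pool, which uninjected background would not correct. But this would have to happen preferentially in one group to mislead, and an extra nanogram of RNA is unlikely to cause it. Discarding leaky oocytes is enough, and the remaining light should track surface channel.

So I expect full-length VAPB to come out above 1 and the anchorless form at about 1, possibly slightly below, with channel alone set to 1 in each batch after background subtraction. The size of the rise depends on how strongly VAPB promotes delivery, but the planned comparison should show it.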